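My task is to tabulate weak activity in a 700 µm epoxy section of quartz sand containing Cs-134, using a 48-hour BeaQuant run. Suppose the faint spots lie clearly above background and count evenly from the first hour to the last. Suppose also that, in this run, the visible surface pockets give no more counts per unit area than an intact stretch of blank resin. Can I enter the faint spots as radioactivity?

What could make that reading wrong? With epoxy this thick in a BeaQuant, air pockets can masquerade as weak sources. On average their counts mount over the first 4–10 hours or so and then stop changing. That is why one normally polishes to less than about 100 µm and compares doubtful spots with confirmed particles over time.

For that to mislead me, though, the pockets would have to be giving extra counts. Here they are no brighter than the blank, on the same section and during the same acquisition. Whatever produces the effect elsewhere, it isn't producing hotspots in these data. My spots don't fade either, as dust and electronic artifacts tend to, and an even rate is what I expect over two days from an isotope with a half-life of about two years.

So I have no reason to repolish or book another run. The table asks for activity, which these spots represent whether the cesium is in particles or sorbed on the sand. I will subtract background as usual and enter them as real radioactivity.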